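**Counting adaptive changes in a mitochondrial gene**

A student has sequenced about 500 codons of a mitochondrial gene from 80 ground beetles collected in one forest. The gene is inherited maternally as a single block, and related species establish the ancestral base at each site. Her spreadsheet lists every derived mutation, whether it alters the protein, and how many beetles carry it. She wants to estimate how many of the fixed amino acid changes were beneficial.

Most people would first keep polymorphisms at derived frequencies of 15–75% and apply the McDonald–Kreitman estimate:

a = kA − kS × PA/(PS + 1).

Here k counts fixed differences, P counts retained polymorphisms, and A and S denote non-synonymous and synonymous changes. Without recombination, however, sweeps carry weakly deleterious mutations to high frequency and fixation. The upper cutoff hides this relaxed constraint, so hitchhikers get scored as adaptive. Choose the window by diagnosis instead.

1. Tabulate pA(i) and pS(i), the numbers of variants carried by exactly i beetles.
2. Form low (1–11 carriers), medium (12–60) and high (61–79) classes.
3. For each, calculate R = ΣpA/(ΣpS + 1). Obtain WA and WS by averaging i × pA(i) and i × pS(i) over every i in the class, zeros included.
4. Calculate D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).
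5. Bootstrap whole sequences, taking percentile intervals for D1 and bias-corrected accelerated intervals for D2 and D3.

A clearly positive D1 shows susceptibility to hitchhiking. If the 15–75% estimate is also positive, suggesting sweeps, **include every variant with 12–79 carriers**. The advantage is less certain when D3 is also large.

Two other patterns change the choice. D1 near zero, negative D2 and positive D3 indicate clonal interference: competing beneficial mutations linger at high frequency and would depress the estimate, so retain 15–75%. Strongly negative D2 with zero or negative D3 indicates background selection, whatever D1 shows. Both windows may then underestimate heavily. Consider asymptotic MK extrapolation, which corrects for deleterious but not beneficial polymorphisms.

Report both windows with their counts, since each 0.05 error in the ratio moves the answer by 0.05 × kS. These rules rest on fully linked, constant-size simulations and give directions of bias, not correction factors. Recombination, synonymous selection and demographic change were untested, and bottlenecks might imitate clonal interference.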